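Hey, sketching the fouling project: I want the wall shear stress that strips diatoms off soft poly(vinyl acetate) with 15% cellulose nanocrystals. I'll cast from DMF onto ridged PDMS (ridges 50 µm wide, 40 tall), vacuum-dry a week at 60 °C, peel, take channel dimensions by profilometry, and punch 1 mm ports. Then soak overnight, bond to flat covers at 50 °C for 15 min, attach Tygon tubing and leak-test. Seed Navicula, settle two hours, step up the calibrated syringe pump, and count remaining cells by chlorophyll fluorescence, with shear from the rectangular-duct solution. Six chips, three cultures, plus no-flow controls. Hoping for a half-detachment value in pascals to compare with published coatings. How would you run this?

The value in pascals will be calculated from flow rate and channel size, so it is only as good as the dimensions during the experiment. A calibrated pump, a passed leak test and healthy no-flow controls would all be compatible with a channel of the wrong shape.

Here the dimensions are measured dry, before two steps likely to change them. Poly(vinyl acetate) containing cellulose nanocrystals takes up water, which swells it, weakens the reinforcing network and lowers its glass transition to around room temperature. Bonding the soaked material at 50 °C then puts it well above that transition, where a channel only 40 µm deep can round off, sag or partly close. At fixed flow, wall shear scales roughly with the inverse of width times height squared. A 20% loss in both dimensions would therefore roughly double the true stress. Six identically processed chips could agree closely and share that error, and the softened walls may deform further under pressure.

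Other concerns seem smaller. Residual DMF could harm the diatoms, but a week under warm vacuum followed by soaking should remove most of it. Two hours of settling defines an early adhesion measurement, which is valid when compared with similar settling times. Navicula cells are appreciable obstacles in so small a channel, and shear falls towards the corners, so the result is a nominal wall stress, but this is unlikely to rival an unmeasured change in cross-section.

I would make one change: calculate shear from each bonded, fully hydrated channel, measured by confocal imaging of fluorescent medium at the assay temperature and across the flow steps. If the section is no longer rectangular, solve the flow for the measured shape. I am fairly confident that dry dimensions would bias the half-detachment value, although the size and direction of that bias need measuring.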